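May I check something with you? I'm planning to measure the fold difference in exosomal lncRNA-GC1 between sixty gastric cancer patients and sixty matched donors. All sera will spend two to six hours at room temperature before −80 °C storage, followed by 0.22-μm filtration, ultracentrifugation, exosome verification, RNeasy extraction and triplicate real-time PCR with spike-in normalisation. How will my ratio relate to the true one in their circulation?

The step I'd think about first is the two to six hours on the bench, because serum is rich in ribonucleases and naked RNA would scarcely last minutes. But you're measuring RNA inside exosomes, where a lipid membrane keeps those enzymes out. For the wait to matter, a substantial share of the vesicles would have to break open, and a few hours at room temperature should leave them largely intact. Repeated freezing and thawing can damage them, but your plan needs only one thaw.

Then I'd ask what a small loss would do to the ratio. Both groups have the same handling window, so if each lost, say, a tenth of its signal, a true fourfold difference would still read as fourfold. Variation within that window might add a little scatter, which sixty people per group will largely average out. Proportional losses during filtration and ultracentrifugation cancel in the same way, and the spike-in corrects for recovery differences from the point at which you add it.

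For the calculation, I'd average each person's triplicates, subtract the spike-in Ct, and take the patient mean minus the donor mean as ΔΔCt. With amplification efficiency near 100%, the ratio of geometric means is 2^(−ΔΔCt), and you can transform the confidence limits likewise.

So, using equal serum volumes, your ratio should be a good estimate of the true circulating fold difference, within ordinary sampling error. I'd go ahead as planned.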